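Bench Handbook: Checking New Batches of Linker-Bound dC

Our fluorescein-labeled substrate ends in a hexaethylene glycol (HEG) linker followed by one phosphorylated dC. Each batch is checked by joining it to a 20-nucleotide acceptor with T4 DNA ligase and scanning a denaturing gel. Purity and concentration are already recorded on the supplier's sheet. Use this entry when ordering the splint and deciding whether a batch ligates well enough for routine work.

1. Leave two splint bases unpaired opposite HEG. They span 18.6 Å when stacked, matching the linker's typical 19 Å. Omitting them gives poor ligation.
2. Make both thymidines, and never lengthen the spacer with adenines. Although adenines mimic a helix, a long stack appears to hold the junction out of reach, whereas thymidines can loop out. At six bases, expect adenines to give tens of times less product. The mechanism is inferred, so check neighboring lengths on any new junction.
3. Combine 3.3 µM substrate, 4 µM ligase and 1.25 equivalents each of splint and acceptor. This provides single-turnover conditions.
4. Keep ATP at or below 33 µM, because more strands the adenylated intermediate.
5. Sample over six hours at 20°C. Quantify substrate, product and adenylate, which runs about one nucleotide above substrate. A good batch should be mostly converted.
6. Run a mismatched splint to confirm specificity. Expect roughly 100-fold less product.
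7. Troubleshoot before rejecting a batch. Unreacted substrate points to the spacer. Accumulated adenylate calls for less ATP, a pairing check or more time.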